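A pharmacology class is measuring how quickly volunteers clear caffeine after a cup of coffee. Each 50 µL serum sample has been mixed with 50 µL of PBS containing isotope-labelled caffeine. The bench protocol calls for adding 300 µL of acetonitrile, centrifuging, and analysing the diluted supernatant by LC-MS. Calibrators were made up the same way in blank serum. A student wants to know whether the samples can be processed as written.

Proteins leave solution at different acetonitrile percentages, and added salt lowers the percentage at which small ones do so.

Question 1. When does that make PBS a poor diluent?

Answer. It matters when the analyte is a protein of about 30 kDa or less that must stay dissolved while albumin precipitates. Such work calls for pure water and about 60% acetonitrile, because buffer can send both into the pellet.

Question 2. Does that concern apply to these samples?

Answer. It does not, because caffeine is a small molecule of about 194 Da that remains soluble in this mixture. No protein needs to survive in the supernatant, so there is no narrow solvent window to protect.

Question 3. What should the student do?

Answer. The student should follow the protocol. The final acetonitrile fraction is 300/(100 + 300), or 75%, which is ordinary for removing protein before drug analysis. After centrifuging and injecting, the student converts the ratio of caffeine to labelled caffeine into concentration using the calibrators, with the usual quality controls.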